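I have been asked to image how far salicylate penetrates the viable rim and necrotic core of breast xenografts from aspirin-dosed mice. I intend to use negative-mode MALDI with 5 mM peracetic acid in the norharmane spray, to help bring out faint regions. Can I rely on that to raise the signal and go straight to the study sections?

Yes, it raises salicylate signal in mouse liver, kidney and at least one kind of tumor. I must measure it carefully, because 1 mM does little and 10 mM cuts tumor signal to half of plain matrix or less.

That doesn't establish the gain in my model, or equal responses in rim and core, which a penetration map needs. I'll dry equal 1 mM salicylate droplets on both regions of undosed sections and compare raw m/z 137.02 with and without additive. If 5 mM wins across three sprays each, I'll use it.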